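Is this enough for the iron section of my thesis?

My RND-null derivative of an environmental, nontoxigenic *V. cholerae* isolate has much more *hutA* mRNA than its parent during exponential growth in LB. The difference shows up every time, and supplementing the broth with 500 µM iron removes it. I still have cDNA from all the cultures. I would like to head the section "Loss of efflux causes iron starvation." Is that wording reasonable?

Not yet, because the likelier cause is CpxR, which induces *hutA* when efflux fails, apparently in response to trapped vibriobactin. Your supplement switches Cpx off, as deleting *vibF* would, so the rescue fits both explanations. Run *irgA*, *tonB1* and *vibF* on your cDNA, then compare parent and mutant after knocking out *cpxR* in each. Starvation predicts several elevated genes even without CpxR. Expect instead that those three will be level and the *hutA* excess will vanish, though your isolate needs checking. Until then, claim only increased *hutA* expression.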